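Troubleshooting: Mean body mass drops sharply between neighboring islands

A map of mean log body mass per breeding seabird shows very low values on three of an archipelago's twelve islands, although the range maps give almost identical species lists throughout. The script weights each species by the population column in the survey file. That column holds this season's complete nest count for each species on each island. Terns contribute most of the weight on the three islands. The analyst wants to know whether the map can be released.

Likely cause: The three islands have large tern colonies, and their typical breeding bird really is small.

What to consider: Dominance by one species deserves suspicion when its weight comes from a total population spread across its range. That calculation can place large numbers where few birds live, and equal species weights are then the better starting point. This file, however, supplies a full count for each mapped island. The terns were recorded where they nest, so that source of error is absent.

Action: Retain the existing weights. For each island, calculate Σnt/Σn, with n as the species' nest count and t as its log body mass. Converting nests to two breeding adults apiece leaves the answer unchanged, because the factor cancels. Make the routine checks that masses share one unit and that no rows are duplicated, then release the map with the season stated.

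Averaging species equally would make these islands look nearly identical and erase a real difference. Mention the tern colonies in the caption to explain the low values.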